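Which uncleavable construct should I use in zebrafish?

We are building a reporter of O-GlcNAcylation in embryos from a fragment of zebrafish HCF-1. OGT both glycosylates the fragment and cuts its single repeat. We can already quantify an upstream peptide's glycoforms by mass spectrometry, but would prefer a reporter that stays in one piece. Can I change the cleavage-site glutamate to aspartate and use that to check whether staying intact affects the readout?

That substitution could distort your readout by itself. In human HCF-1, the glutamate weakens binding to OGT carrying UDP-GlcNAc. Even aspartate leaves a site that grips the enzyme but cannot be cut, and nearby glycosylation falls, probably because OGT is held there. The evidence is limited to overexpressed fragments, so treat this as a possibility to test in fish.

Align your repeat with a human one and replace the threonines corresponding to positions 17, 19, 21 and 22 with alanines. Leave the glutamate alone. This should prevent cutting by preventing docking. Also build a repeat deletion, and keep the aspartate version only for comparison.

Check cleavage by blot and OGT binding with UDP-GlcNAc present. Make sure the upstream region binds OGT alone, because this design cannot isolate cleavage if glycosylation needs the repeat for recruitment.

Then express each glycoform as a fraction of the peptide's total signal, including unmodified peptide. If the docking mutant and deletion resemble both wild-type precursor and product across replicates, use the docking mutant as your reporter.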